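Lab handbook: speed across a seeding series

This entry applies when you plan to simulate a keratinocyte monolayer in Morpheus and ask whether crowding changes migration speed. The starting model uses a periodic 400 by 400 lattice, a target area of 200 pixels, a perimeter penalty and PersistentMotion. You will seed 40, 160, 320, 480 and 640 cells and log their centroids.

1. Make two model files that differ only in whether ConnectivityConstraint is included. In 2D, PersistentMotion cells speed up with density without it and slow down with it, so the starting model alone cannot support a biological claim.

2. Run a single cell with the constraint and confirm that it migrates. A density series tells you little if the cells cannot move even when alone.

3. Run all five cell counts with both files. Do not retune adhesion, temperature or motility, because any difference must be attributable to the one setting.

4. Discard equilibration and measure speed over 50 Monte Carlo steps in every run. A shared interval keeps the curves comparable.

5. View closely spaced frames with individually coloured cells, and count the pieces per cell, joining those that meet across the periodic edges. This reveals splitting and crossing, the likely but unproven cause of the unconstrained rise.

6. Overlay the two speed curves. Retain any speed-up that is still there with the constraint, and write up one that is lost as dependent on the connectivity setting.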